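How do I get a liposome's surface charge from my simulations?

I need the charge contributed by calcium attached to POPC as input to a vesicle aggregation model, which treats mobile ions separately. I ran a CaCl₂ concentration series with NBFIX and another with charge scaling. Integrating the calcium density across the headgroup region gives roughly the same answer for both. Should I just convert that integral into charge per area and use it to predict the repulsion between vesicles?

Integrating the headgroup peak is the common route, but it treats every ion at that depth as attached. Water penetrates this region, and NBFIX keeps much of the calcium there hydrated. Similar integrals can therefore hide very different bound charges.

Go back to the coordinates and find each ion's minimum periodic distance to any phosphate or ester carbonyl oxygen. Call it bound below 0.325 nm, after confirming that this matches the first radial distribution minimum in both models. Average the number of bound ions over frames and divide by the lipids in both leaflets to get n. The physical bound charge density is σ = 2en/a, where e is the elementary charge and a is the area per lipid.

Tabulate σ against bulk molarity, using 55.5 M times the calcium-to-water ratio midway between periodic membranes, and interpolate to your working concentration. Expect NBFIX to fall well below an experimental isotherm and charge scaling only slightly below it, which could change your predicted repulsion considerably.

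Should your vesicles ever contain phosphatidylserine, extend the selection to its carboxylate oxygens and rerun both models, since that ranking may not hold.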